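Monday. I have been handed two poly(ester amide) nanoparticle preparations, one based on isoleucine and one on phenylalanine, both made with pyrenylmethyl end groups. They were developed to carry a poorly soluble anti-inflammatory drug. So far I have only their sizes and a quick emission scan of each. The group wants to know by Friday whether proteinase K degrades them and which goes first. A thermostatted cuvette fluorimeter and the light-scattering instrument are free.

Most people would digest overnight and look for a drop in pyrene's third-to-first band ratio. But carrying a hydrophobic drug doesn't guarantee that the label sees a nonpolar interior. I should expect about 0.61 when intact, essentially water-like, and a rise to around 0.67–0.69. The ratio can then slide partway back, perhaps as fragments aggregate, so one overnight reading could reverse my ranking. I need whole curves.

1. I'll use purified particles stabilised with poly(vinyl alcohol), since unstabilised dispersions can give erratic spectra. I'll start with 6.5 µg/mL particles and 167 µg/mL proteinase K in water at 37 °C.

2. I'll excite at 339 nm and scan 350–450 nm in fine steps, with excitation and emission bandwidths of 2.5 and 5 nm. After checking the band maxima, I'll calculate R = I(387)/I(376).

3. I'll measure intact baselines in replicate. Experience with this response covers few polymers, so I'll check its direction and range using 2 mM NaOH for 24 hours at 37 °C. I'll also confirm that neither base nor enzyme shifts R immediately. Every reading will be at 37 °C, because late values can depend on the protocol.

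4. I'll scan every few minutes initially, then regularly until R levels off, with enzyme-free controls alongside. The peaks may take many hours.

5. I'll plot ΔR = R(t) − R(0), expecting a rise of roughly 0.03–0.08 that the controls lack. Three replicate standard deviations is a sensible threshold, though it is unvalidated.

6. I'll call the preparation that peaks first the faster one. I won't translate R into percent degraded or treat the decline as recovery.

7. I'll follow scattering count rates in parallel at fixed detector settings. Roughly a third of the signal may remain at the fluorescence peak, so I mustn't stop there. Late size estimates will be too noisy to trust, and I'll confirm chain cleavage by mass spectrometry.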